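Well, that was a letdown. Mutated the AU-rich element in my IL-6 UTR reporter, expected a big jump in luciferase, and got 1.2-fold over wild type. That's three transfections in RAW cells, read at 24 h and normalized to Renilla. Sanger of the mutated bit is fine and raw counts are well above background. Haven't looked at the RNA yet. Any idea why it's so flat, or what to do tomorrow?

My best bet is that the mutant is still being repressed. The IL-6 UTR has several AU-rich motifs plus a separate stem-loop targeted by Regnase-1 and Roquin, so losing one element often does little. Next likeliest are the conditions: ARE regulation in RAW cells depends on activation, and transfected DNA can itself stimulate them and stabilize the wild-type reporter. A strong promoter or too much plasmid can also compress the difference.

Tomorrow I would do the following:

1. Check which motifs your mutation left intact, and look at raw firefly and Renilla separately in case normalization is hiding a change.
2. Transfect wild type, mutant and the vector without the IL-6 UTR, at your usual dose and tenfold less, topped up with carrier. Use endotoxin-free DNA.
3. The next day, read each with and without 100 ng/mL LPS for about 4 hours, and save parallel wells for RNA.

The vector control is the most informative. If both UTR constructs sit far below it, mutate the remaining AREs and the stem-loop, separately and together. If all three are similar, the UTR is barely repressing, so try a weaker promoter or HeLa cells.

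If luciferase stays flat, measure decay directly with 5 µg/mL actinomycin D, sampling at 0, 30, 60, 120 and 240 minutes. DNase treat thoroughly and include no-RT controls, because plasmid carryover makes everything look stable.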